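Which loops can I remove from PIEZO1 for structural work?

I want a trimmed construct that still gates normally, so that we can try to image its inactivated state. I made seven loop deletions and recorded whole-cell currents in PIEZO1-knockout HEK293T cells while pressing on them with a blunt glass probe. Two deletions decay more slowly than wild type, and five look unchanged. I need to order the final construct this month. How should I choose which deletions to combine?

Most people would merge the five unchanged deletions and perhaps examine the two slow ones further. However, those five are the ones your construct depends on, and they have not yet been shown to inactivate normally.

A stationary probe holds its position while the cell relaxes, and much of the force can disappear within tens of milliseconds. Channels probably deactivate as it goes, so even a badly impaired mutant can give a normal time constant. Extra cells will not remove that bias.

Test all seven alongside wild type by cell-attached pressure clamp.

1. Zero the resting potential with a high-potassium bath and hold at −60 mV.
2. Give 500 ms suction steps in 5 mmHg increments to about −80 mmHg. Precede each with +5 mmHg for one second, and allow for recovery taking ten seconds.
3. Fit normalised peaks to I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 is the midpoint and k is the slope factor.
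4. Average peak divided by end-of-step current at three near-saturating pressures, usually −50 to −60 mmHg. Compare statistically with wild type. Expect around 5 normally and around 2 with impairment.
5. Since patches adapt too, record a −60 mmHg test pulse, allow recovery, and repeat it immediately after 500 ms at −20 mmHg. Divide the second peak by the first. Wild type should lose about half, while an impaired mutant loses little.
6. Deliver trains of six 250 ms pulses at −60 mmHg, varying the gaps from 50 to 1000 ms between trains. Peaks that fail to shrink suggest weak inactivation or very fast recovery.

Combine only deletions with normal decay and availability under suction, then retest the combined construct. Findings differ between labs, and the two stimuli may engage different gating pathways, so include an established slow mutant in both assays to see how much your probe misses.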